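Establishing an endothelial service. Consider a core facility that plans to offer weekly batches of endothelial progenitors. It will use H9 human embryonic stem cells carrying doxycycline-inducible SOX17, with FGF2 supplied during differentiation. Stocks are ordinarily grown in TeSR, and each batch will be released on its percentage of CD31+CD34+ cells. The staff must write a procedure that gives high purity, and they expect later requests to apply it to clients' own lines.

Most people would leave the stocks alone and start varying doxycycline and FGF2. That approach sacrifices purity, because H9 cells raised in TeSR convert less efficiently than those raised in E8, of which about 90% become CD31+CD34+. The lack of albumin in E8 might account for this, although other ingredients could affect the cells' initial state or the ease of activating SOX17. The procedure should therefore specify E8 itself.

1. Maintain H9 cells in E8 for several passages. Three is a practical first setting, and the true requirement could differ.
2. On day 0, at 10% confluence, change to Advanced DMEM/F12 containing 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid.
3. Supply doxycycline at 1 μg/mL on days 0–3 and 5 μg/mL on days 3–5, renewing the medium daily. Any revised schedule should retain at least 500 ng/mL for four to five days.
4. On day 2, dissociate with Accutase for 5 minutes at 37°C. Seed 18,000 cells/cm² on iMatrix-511 with 5 μM Y-27632.
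5. Include 25 ng/mL FGF2 from replating to harvest. More does not help, and neither VEGF nor EGF can replace it.
6. Measure CD31 with CD34 on days 5 and 8, and choose the harvest day. CD34 and VE-cadherin alone can conceal incomplete conversion, since both can appear without CD31.

If purity is high, adopt that schedule. If it is low even after E8, inspect SOX17 induction, replating and FGF2.

A client's line may respond differently to the media. Put it in E8 if that costs only a few passages. Where rebanking or revalidation would follow, first grow sister cultures in E8 and the client's medium for about three passages, induce at equal density, and compare both markers on days 5 and 8 in three runs. Retain the client's medium if it does equally well at harvest, and use E8 otherwise.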